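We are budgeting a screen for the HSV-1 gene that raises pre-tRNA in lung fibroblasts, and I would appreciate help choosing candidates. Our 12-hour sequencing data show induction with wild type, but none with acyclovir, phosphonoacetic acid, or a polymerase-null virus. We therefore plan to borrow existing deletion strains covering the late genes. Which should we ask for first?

Hold the request until you know that late genes belong on the list. Each of your blocks reduces template number, and total viral RNA can fall by an order of magnitude or more. A response to overall expression would give your pattern too, and a late-gene screen could then find nothing.

1. Run an ICP4 mutant beside mock, wild type, and your three blocks. This is the crucial addition, because it makes abundant immediate-early RNA without replicating. Include a strain with no immediate-early expression to test entry alone, plus single ICP0, ICP22, and ICP27 mutants to test those regulators.

2. In each condition, measure genome amplification, viral gene classes, and tRNA. Keep precursors separate, since the stable mature pool hides changes.

3. Quantify total viral RNA everywhere, including the drug samples. Add spike-ins to equal total RNA before ribosomal depletion and verify steady rRNA. Use (viral reads / spike-in reads) × 1,000,000. Marker proteins cannot show equal expression, and differences in host shutoff bias library-size scaling.

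4. Tabulate the stages each infection completes against induction. A single nonreplicating inducer outweighs all three blocks, once you verify it by genome qPCR and a second tRNA assay. If none induces, dependence is still plausible, but remains confounded unless some reach the viral RNA levels of inducing infections.

5. Choose as candidates the transcripts that are higher in every inducing infection than in the polymerase-null one. Borrow those deletions with their parental strains. Nonsense alleles will not do, because they leave the RNA and overlapping noncoding transcripts in place.

If no candidate is needed and induction follows total viral RNA, adopt amount as a working hypothesis. The evidence for that explanation is thin and correlational, with no known threshold, so replicate your sequencing. Redundant products or a route peculiar to the mutant remain possible, and replication may still contribute in ordinary infection.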